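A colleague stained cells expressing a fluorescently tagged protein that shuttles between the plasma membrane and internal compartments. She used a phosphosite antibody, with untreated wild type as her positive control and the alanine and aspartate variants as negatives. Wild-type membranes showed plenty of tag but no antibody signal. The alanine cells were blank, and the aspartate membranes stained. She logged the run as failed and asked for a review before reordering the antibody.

This run may be sound. Phosphorylated wild type can be a transient internal pool, absent from where most protein sits. Some antibodies also bind aspartate, which phosphatases cannot erase, so the mimic stains regardless. She should blot wild-type, phosphatase-treated and both mutant proteins to confirm that recognition. Next she should trap the protein inside cells and score membrane and interior separately, treating alanine and knockout controls identically. Tag-associated internal staining that appears in trapped wild type, but not in those negatives, would support keeping the antibody. Blank untreated membranes cannot condemn it.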